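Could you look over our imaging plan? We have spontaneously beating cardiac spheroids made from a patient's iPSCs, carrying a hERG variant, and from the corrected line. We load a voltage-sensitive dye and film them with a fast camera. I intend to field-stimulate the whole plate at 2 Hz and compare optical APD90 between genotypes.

Film unstimulated beating first, and test both spontaneous and paced APD90, correcting for two tests. Stimulation can conceal a real difference, probably by triggering beats before the genotypes' late-diastolic voltages diverge. Compare spontaneous APD at overlapping cycle lengths, and examine upstroke speed and take-off potential. Your dye reports relative voltage, so check these with an electrode in some spheroids.

Move the paced comparison to about 1 Hz, or lower if intrinsic beating allows, and report capture by genotype. At 2 Hz, spheroids with the longest action potentials may fail to follow, shrinking the apparent difference.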